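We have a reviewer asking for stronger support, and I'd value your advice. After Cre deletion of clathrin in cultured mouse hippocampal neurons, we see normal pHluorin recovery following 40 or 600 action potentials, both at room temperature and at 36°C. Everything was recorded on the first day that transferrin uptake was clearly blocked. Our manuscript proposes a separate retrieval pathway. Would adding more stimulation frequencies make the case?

Extra frequencies would all test the same, possibly inadequate, depletion. Transferrin fails early, whereas retrieval barely changes at one-quarter clathrin and slows severalfold around one-eighth. Neither warmth nor long trains reliably spares it.

Keep one stimulus and continue recording daily until at least nine tenths of the protein is gone. Quantify that by immunostaining, taking the background-subtracted ratio of Cre-positive cells to untransfected neighbors. Give the reviewer both uptake and retrieval speed plotted against this ratio. The literature is divided, so let that plot test whether your preparation behaves this way before proposing another pathway.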